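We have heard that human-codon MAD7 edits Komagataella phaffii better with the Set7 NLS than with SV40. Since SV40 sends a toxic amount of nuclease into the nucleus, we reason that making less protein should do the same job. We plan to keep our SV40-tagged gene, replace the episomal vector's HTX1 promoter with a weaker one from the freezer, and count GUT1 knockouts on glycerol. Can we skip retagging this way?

Work backward from the count. A mutant colony requires that enough nuclease reaches the nucleus, that GUT1 is cut and misrepaired, and that the cell survives. Too much nuclease could therefore lower the count, and so could too little.

Set7 might keep nuclear MAD7 below toxic levels, but it might instead improve import or stability. Under the first explanation a weaker promoter could help. Under the second it could make matters worse. Your shortcut thus depends on an unsettled cause, while changing the tag works under either explanation.

Keep HTX1 and replace SV40 with a C-terminal Set7 NLS. Even then, editing runs from about a fifth to nine-tenths of colonies depending on the human codon optimization, so copy exactly a sequence that edits well with Set7, or compare several.

Transform 100 ng each of the Set7 and SV40 plasmids with the same proven guide. Score about 40 random colonies each for poor growth on 1% glycerol minimal plates and normal growth on YPD. If Set7 is far higher, adopt it.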